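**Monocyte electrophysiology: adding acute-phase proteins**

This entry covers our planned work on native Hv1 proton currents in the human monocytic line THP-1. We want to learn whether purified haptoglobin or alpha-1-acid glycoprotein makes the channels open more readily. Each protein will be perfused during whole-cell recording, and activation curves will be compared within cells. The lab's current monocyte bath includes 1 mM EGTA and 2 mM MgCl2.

In HEK293T cells expressing human Hv1, external EGTA at this concentration shifts activation by approximately −40 mV and makes albumin, a real activator, look inactive. That finding may not extend to THP-1 cells or these proteins. If it does, our bath would make us discard good candidates, so choose the bath before starting the series.

1. **Prepare four solutions for each protein.** Use plain bath, bath with protein, bath with 1 mM EGTA and bath with both. Start from 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. Comparing all four reveals whether the chelator conceals a response.

2. **Match pH and free magnesium.** EGTA binds some magnesium, and pH differences move Hv1 activation by themselves.

3. **Record a few cells per condition.** As starting settings, borrow the HEK293T pipette solution of 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5. Hold at −60 mV and step as far as +60 mV for 1.5 s every 10 s, since the channels open slowly.

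4. **Extract half-activation voltages.** Correct current for driving force with G = I/(V − Vrev), where Vrev is the reversal potential, and fit Boltzmann curves. Compare protein with plain bath, and the combination with EGTA alone.

5. **Include a known response.** Apply 500 µM fatty-acid-free human albumin to HEK293T cells expressing human Hv1 in plain bath. If this fails, check stocks and solutions before trusting any negative result.

6. **Let the comparison decide the bath.** If the control works but the candidate fails in both baths, log it as inactive under these conditions. If it works in EGTA, retain EGTA and use the chelator-only baseline. If it works only in plain bath, continue without chelator.

7. **Follow up hits found only in plain bath.** Simple metal removal could produce them. In transfected cells, an undiminished response of H140A, an Hv1 mutant that binds zinc poorly, argues against zinc removal. Fluorescence energy transfer between the channel and membrane-tethered protein can show association, though not that binding causes activation. Schedule both tests for each such hit.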